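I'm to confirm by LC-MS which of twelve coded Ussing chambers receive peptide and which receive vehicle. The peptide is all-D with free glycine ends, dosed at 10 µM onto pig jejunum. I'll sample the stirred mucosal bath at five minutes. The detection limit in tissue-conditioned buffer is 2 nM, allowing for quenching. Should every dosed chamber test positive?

Ion suppression is the obvious worry, but that detection limit already includes the matrix.

I am also trusting a resistant molecule to persist, and such modifications often leave some susceptibility. A plant hormone receptor redesigned for another chemical can still respond weakly to its old hormone. Here, glycine has no D form, so mucosal peptidases can still trim the ends, giving perhaps only twice the L form's half-life and a different main fragment. Labs disagree about this, and I'd check it if I needed a survival figure.

To spoil a yes-or-no answer, though, trimming would have to lower the concentration 5,000-fold. Even a pessimistic 40-minute half-life leaves over 90% at five minutes. I expect clear positives from every dosed chamber, and will run the ordinary parent-only assay.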